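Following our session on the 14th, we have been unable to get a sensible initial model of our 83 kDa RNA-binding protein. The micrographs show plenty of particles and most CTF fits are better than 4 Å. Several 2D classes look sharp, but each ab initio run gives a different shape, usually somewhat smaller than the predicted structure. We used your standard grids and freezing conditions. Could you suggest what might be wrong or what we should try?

My best guess is that many particles are partly unfolded at the air-water interface, which is common on standard unsupported grids. The surviving portion can give sharp classes but inconsistent, undersized models. I would consider these causes in order:

1. For interface damage, compare your classes with negative stain and with projections of the predicted structure. If the protein is whole only in stain, try graphene oxide at 0.05 to 0.2 mg/mL, or about 4 mM CHAPSO with 5 mg/mL or more of protein. Your existing data may also hide an intact minority, so remove the dominant undersized classes from the full stack and repeat 2D classification with more classes. Keep any complete ones, as they may supply views that graphene oxide lacks.
2. Flexible domains may be averaging out. Check the prediction for long linkers and uncertain domain positions. If the classes match the ordered core, try adding its RNA at 1.2 to 1.5-fold excess.
3. Views may be missing. If the sharp classes all look alike, repick with Topaz, keep the fainter classes and try a different support.
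4. Default ab initio settings often fail at this size. In cryoSPARC, try three classes, starting at 9 to 12 Å and finishing at 5 to 6 Å, with minibatches of 300 to 1,000.

Do the projection comparison and reprocessing first, as neither needs microscope time, and run a gel to exclude proteolysis. Trust a model only when independent runs agree. Otherwise, book a short screen of graphene oxide and RNA-bound samples before collecting more, with a Fab as the fallback.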